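An electrophysiologist would naturally wait for a current to settle before reading it. But when trypsin activates sodium channels in kidney tubules, the current peaks within minutes and then sinks, probably as channels are degraded. Waiting understates activation.

Likewise, non-growing yeast living on labelled formate can gain label in their metabolites and then lose it despite refeeding, probably because starvation lets old, unlabelled carbon dilute the pools. Both signals recede while their apparent source is still present.

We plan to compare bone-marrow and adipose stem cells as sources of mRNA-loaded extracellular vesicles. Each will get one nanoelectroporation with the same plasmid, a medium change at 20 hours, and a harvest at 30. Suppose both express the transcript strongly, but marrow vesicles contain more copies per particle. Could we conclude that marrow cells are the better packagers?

A lone late sample of a triggered response measures whatever has survived its decline.

| Case | Trigger | Fading signal | Still present |
|---|---|---|---|
| Tubule | Trypsin addition | Current | Trypsin |
| Yeast | First feed | Label | Formate |
| Stem cells | Poration | Vesicle mRNA | Cellular mRNA |

The match is one of pattern only, but it warns that marrow cells might win merely by declining later. We could reject the better source.

In adipose cells, vesicle mRNA is highest at about 8 hours, as early as cellular mRNA and before the 12-hour particle peak, and then drops quickly. Marrow timing needs measuring. Take all the medium from both cultures every 4 hours through 32 hours, replacing it each time. Count copies and particles, choose each source's window from both curves, and compare pooled copies per particle within those windows.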